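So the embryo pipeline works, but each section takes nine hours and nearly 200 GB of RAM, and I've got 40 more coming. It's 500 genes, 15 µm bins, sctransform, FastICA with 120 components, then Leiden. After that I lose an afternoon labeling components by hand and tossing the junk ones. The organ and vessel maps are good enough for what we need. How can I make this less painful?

Fit the model once on a representative subset, label it once and project the other sections onto it. That removes both the repeated fitting and most of the hand labeling.

- Try 30 and 40 µm bins on one section first, which gives roughly four to seven times fewer bins. If your junk components mostly have one or two genes, this may reduce those too, since small bins can hold too few transcripts for markers to vary together. Take the coarsest width that preserves the vessels and small organs you need, even if that's still 15 µm.
- Sample about 200,000 bins across sections covering your stages and batches. Drop off-tissue bins first, and oversample vessels and small organs so they get their own components.
- Fit sctransform and ICA on that sample, keeping 120 components since those work. Save the bin width, gene order, normalization parameters, clipping limits, centering, whitening and unmixing matrices.
- Label the components and flag the junk. Matching gene loadings to your already labeled components by absolute correlation will give you a head start, as ICA signs are arbitrary.
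- For each new section, calculate residuals with the saved parameters and apply the saved transform in chunks of about 50,000 bins. Each dense copy of a chunk is only about 200 MB. Don't refit the normalization, or the scores will drift between sections.
- Run Leiden only on the reference, using the retained components, and transfer labels with approximate nearest neighbors. If you only use the component maps, skip Leiden altogether.

Try this first on a finished section that you left out of training, and compare the maps, especially thin vessels. Log time and peak memory per step while you're there. If the maps agree, submit the 40 as a job array, with each job saving its scores and a contact sheet of maps for a quick visual check.

A fixed model can miss tissue it has never seen, so map reconstruction error too. Coherent patches of high error suggest you need to add that tissue to the reference, and very different stages may deserve separate models.

If batch differences defeat projection, fit on a subsample of each section and match components to your labeled set automatically, reviewing only the poor matches.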